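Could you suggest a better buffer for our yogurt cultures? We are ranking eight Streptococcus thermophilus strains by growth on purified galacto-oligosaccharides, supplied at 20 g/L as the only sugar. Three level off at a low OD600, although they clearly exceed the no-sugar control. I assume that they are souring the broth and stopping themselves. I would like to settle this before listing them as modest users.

All your cultures received 20 g/L, which is 2%, so you cannot tell whether those three would grow further on less. Oligosaccharide yield can pass through a maximum, leaving the value at 2% short by nearly half. Evidence for this is limited and comes from a different organism and sugar, so check your own system before changing buffers.

Prepare 2, 4, 6, 8, 10, 15 and 20 g/L at constant medium strength. Inoculate the three strains and a reliable utilizer equally, include no-sugar and lactose controls, and follow biological triplicates for about 72 hours. Plot blank-corrected final OD against concentration and repeat each apparent peak in a fresh run. The fraction your screen missed is 1 − (OD at 20 g/L / peak OD). Rank all eight near the peak and at a second concentration, reporting any changed grades.

The plot also tests your explanation. A simple acid ceiling should make yield level off as sugar rises. If yield drops, measure starting and final pH and residual sugar, run a matching lactose series, and try another supplier before naming a cause.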